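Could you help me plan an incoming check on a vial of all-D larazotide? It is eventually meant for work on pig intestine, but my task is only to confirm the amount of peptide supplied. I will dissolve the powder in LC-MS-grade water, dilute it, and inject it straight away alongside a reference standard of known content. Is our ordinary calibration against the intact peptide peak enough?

An all-D peptide can still be shortened by tissue: on ischemia-injured pig jejunum ex vivo, all-D larazotide loses end glycines and survives only about twice as long as its L counterpart, with a different leading fragment. Agreement between laboratories is incomplete, so people incubating it on mucosa should follow the parent and the products from each end for themselves.

Your sample goes directly from clean water into the instrument. It meets no tissue and has no incubation, so that concern does not apply to your measurement.

Dissolve the vial's contents in a known volume. Prepare fresh standards in the same solvent, spanning the expected concentration, and use low-binding tubes throughout. Run a blank, the standards, an independently prepared check standard and three separate dilutions of your sample. Confirm that mass and retention time match the reference, and read the concentrations from the curve. Multiply the mean by the dilution factor and the original volume to get the amount supplied.

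If the check standard passes your usual limits, report that amount. Your ordinary calibration is enough.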